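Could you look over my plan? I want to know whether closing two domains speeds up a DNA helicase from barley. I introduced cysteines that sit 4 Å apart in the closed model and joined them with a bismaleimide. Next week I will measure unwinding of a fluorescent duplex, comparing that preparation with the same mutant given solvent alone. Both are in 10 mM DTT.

Expect your solvent control to behave as already locked. Such close cysteines can form a disulfide that apparently survives 10 mM DTT, hiding the effect of closure. Titrate fresh DTT from 0 to 150 mM against untreated mutant, crosslinked mutant and wild type. Bismaleimide resists DTT, so a decline confined to the untreated mutant suggests a disulfide opening. Assay both preparations at the lowest concentration where the untreated-to-crosslinked activity ratio bottoms out. You may need over 50 mM, but that figure rests on one helicase, so trust your own curve.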